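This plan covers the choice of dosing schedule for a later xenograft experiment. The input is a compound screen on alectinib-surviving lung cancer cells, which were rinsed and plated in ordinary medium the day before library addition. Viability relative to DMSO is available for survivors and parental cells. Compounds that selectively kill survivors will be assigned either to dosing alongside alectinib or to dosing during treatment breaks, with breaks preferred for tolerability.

Schedule assignment will wait for phospho-ALK measurements, because suppression can outlast rinsing and the hits may have acted as combinations. Recovery timing is poorly defined, so we will track phospho/total ALK on washout days 0, 1, 3, 7 and 15 against on-drug and untreated parental references. At the earliest return to parental levels, we will retest hits with and without alectinib, confirming ALK activity through readout and rechecking tolerance. Killing without alectinib supports trying treatment breaks, while killing only with it favours concurrent dosing. If sensitivity and tolerance disappear together, the schedule remains undecided.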